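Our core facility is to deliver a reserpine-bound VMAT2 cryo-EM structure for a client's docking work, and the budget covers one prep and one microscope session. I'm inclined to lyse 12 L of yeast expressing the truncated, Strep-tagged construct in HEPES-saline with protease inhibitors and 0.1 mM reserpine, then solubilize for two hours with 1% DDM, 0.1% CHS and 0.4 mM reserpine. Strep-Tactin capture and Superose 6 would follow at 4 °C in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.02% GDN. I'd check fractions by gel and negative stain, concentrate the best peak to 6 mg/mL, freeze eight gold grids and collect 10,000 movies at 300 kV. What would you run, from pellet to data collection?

The outcome that would hurt most is a good map with an empty pocket. Empty and reserpine-bound VMAT2 would give the same gel band, essentially the same Superose peak and the same negative-stain particles, so your checks could all pass without your having the complex.

The nominal drug concentration is ample, even allowing for poor solubility and partitioning into detergent. My concern is access to the right state. Reserpine binds the cytoplasm-facing transporter, and a proton gradient strongly accelerates that binding. Lysis lets the gradient run down and DDM abolishes it, so much of the protein could stay lumen-facing and unbound. Long exposure at high concentration may compensate, and I can't tell how your truncation shifts that balance. However, any loosely bound drug then faces two columns without replacement, though results differ between labs on whether this leaves the pocket empty. Yeast membranes carry their own proton pumps, which makes energizing the lysate a cheap way to improve the odds, provided enough transporter sits in sealed vesicles.

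DDM/CHS followed by GDN is a gentle route, and I see no reason to change it. Aligning such a small protein inside a micelle is a real risk, but an untested fiducial could favor the wrong conformation, and you have no second prep for redesign. Ten thousand movies in thin ice give you a credible, though uncertain, chance.

I would lyse as planned with reserpine, then add 5 mM Mg-ATP with a regenerating system and incubate for 30 minutes at 30 °C before any detergent. Solubilize and purify as written, but keep 10 µM reserpine in the wash, elution and sizing buffers. Check the fractions, concentrate to 6 mg/mL, freeze eight grids and collect from the thinnest well-populated ice. Release the model as reserpine-bound only if the cytoplasm-open cavity contains density for both the fused rings and the trimethoxybenzoyl arm, since a featureless elongated blob could be CHS or GDN.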